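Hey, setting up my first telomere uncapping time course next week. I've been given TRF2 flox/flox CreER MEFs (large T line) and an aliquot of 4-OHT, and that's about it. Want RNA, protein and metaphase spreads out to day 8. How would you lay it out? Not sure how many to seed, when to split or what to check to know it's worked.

I'd harvest on days 0, 2, 4, 6 and 8, with vehicle controls alongside. Expand the cells now and freeze spare vials. Treat at about 30% confluence with 0.5 µM 4-OHT for 24 hours, then change the medium. Check the stock's concentration and solvent, and protect it from light.

Per condition and time point, allow one 6 cm dish each for RNA and protein and a 10 cm dish for spreads. Seed early harvests the day before treatment, at roughly 200,000 and 500,000 cells respectively. Carry later harvests in bulk, splitting before 80% confluence, and replate two days before collection. Controls may need 1:5 every two to three days, but split treated cells by count because they will slow.

Confirm deletion by PCR and by blotting for loss of TRF2 and its partner RAP1, and look for 53BP1 foci at telomeres on days 2 to 3. For spreads, use 0.1 µg/mL colcemid for two hours, keep the floating cells, swell in 75 mM KCl for 15 to 20 minutes at 37°C and fix in 3:1 methanol and acetic acid. Telomere FISH should show abundant fusions by day 4 or 5.

Prioritize those spreads, since mitoses become scarce later. Enlarged, polyploid cells are expected. Check Cdkn1a and Mdm2 by qPCR too: large T only restrains p53, so sustained uncapping should raise Cdkn1a, and probably Mdm2, by the later harvests. Plate a colony assay to detect cells that escaped deletion, which can overgrow and dilute your signal. If available, include CreER cells without floxed TRF2 to control for Cre damage.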